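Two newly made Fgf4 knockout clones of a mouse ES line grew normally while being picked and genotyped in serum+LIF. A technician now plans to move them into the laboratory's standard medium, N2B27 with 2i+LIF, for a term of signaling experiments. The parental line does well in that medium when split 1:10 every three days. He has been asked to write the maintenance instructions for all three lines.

Question 1. Can he copy the parental instructions for the knockouts?

He should not. Copying seems reasonable because 2i already inhibits MEK downstream of FGF4, yet Fgf4-null cells can show severely reduced proliferation when kept long term in this serum-free medium. The reason is unknown, and good growth in serum does not predict growth without it. Repeated 1:10 splits would progressively dilute a slowing culture.

Question 2. What should the instructions say?

The knockouts go straight onto fibronectin in medium containing 10% fetal bovine serum, along with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Serum comes out at least one day before any experiment so that it does not obscure the signals being studied. Each clone is split no more thinly than 1:F, where F is its harvest divided by its seeding number. The parental stock can stay serum-free.

Question 3. How can he check this advice, which comes from one parental background in one laboratory?

He can add up log2(F) across passages and plot the total against time for each line. If a knockout slows, he should compare sister cultures with and without serum in both clones before discarding either.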